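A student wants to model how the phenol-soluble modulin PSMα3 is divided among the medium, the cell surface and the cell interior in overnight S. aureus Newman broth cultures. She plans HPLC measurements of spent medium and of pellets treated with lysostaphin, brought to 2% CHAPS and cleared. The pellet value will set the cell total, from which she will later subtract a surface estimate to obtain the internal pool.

Question 1. Will her subtraction give the internal pool?

No. Under these conditions, a cleared lysate yields less PSMα3 than a wash of intact cells, so it is not the cell total. Subtracting the wash would give a negative pool. Using the lysate as the cellular amount would also exaggerate the medium's share.

Question 2. Why is the lysate low, and does the reason affect her choice?

The peptide may adsorb to proteins or lipids freed by lysis, or it may be degraded during digestion. Both are hypotheses, and a low yield cannot distinguish them. She therefore cannot assume that protease inhibitors would rescue the lysate. Washing recovers more under either explanation, so her choice stays the same.

Question 3. What should go into the model?

She should pellet 5 ml at 2,300g for 20 minutes, vortex the intact cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and clear at 20,400g for 5 minutes. HPLC against standards then gives extractable surface PSMα3. She should enter that and the medium value, and mark the internal pool as unmeasured.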